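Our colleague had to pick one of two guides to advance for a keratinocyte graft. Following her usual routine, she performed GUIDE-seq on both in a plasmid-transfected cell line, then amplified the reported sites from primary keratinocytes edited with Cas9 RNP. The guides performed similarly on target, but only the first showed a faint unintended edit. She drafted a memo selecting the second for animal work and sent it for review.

Postpone the choice until both guides' computationally predicted sites have been deep-sequenced in RNP-edited keratinocytes. For each guide, list genomic sites with three or fewer mismatches in the 19 bases adjoining the PAM, include its GUIDE-seq hits, and compare every site with donor-matched controls at the intended dose.

The memo treats the cell line as having exposed all vulnerable sites. However, rare cuts can go untagged and site rankings can change in primary cells. The second guide could be clean at every hit yet carry more editing elsewhere, which would reverse the decision.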